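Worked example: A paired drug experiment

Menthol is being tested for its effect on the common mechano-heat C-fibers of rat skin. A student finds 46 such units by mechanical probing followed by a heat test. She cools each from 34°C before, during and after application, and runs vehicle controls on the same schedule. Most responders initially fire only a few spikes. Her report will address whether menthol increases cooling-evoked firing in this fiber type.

The choice of sample depends on the reach of the claim. Probing a few dozen units is inadequate when the goal is to establish everything the skin can still detect, as after deleting a transducer. A rare but vigorous class, up to about 3/n of fibers for n units, may then go unseen. Such work needs an additional search in every group, with ice held just above warm skin.

Here the claim is confined to an abundant fiber type that probing readily finds. An undiscovered rare class would not alter how these units respond to menthol, so the mechanical search is sufficient.

The student should therefore analyze the recordings she has. For each unit, she subtracts the spike count before menthol from the count during it, retaining units that were initially silent to cold. She compares these changes with the vehicle controls, allowing for units that came from the same animal, and checks for recovery after washout. She then reports the effect and its uncertainty as a finding about mechano-heat C-fibers.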